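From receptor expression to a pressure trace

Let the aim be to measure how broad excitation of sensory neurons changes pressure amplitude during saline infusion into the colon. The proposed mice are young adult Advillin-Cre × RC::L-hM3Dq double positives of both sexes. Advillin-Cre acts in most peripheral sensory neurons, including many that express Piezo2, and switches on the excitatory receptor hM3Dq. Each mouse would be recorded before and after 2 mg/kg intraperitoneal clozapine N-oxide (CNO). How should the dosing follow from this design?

Begin with what produces the trace. Cre permanently switches on the receptor in every cell where it acts, and intraperitoneal CNO circulates throughout the body. The catheter reports on one organ, but the drug excites receptor-bearing cells serving many. A usable dose must therefore satisfy two separate conditions: it must change the colonic response, and the whole animal must tolerate it.

Next, ask whether one sex can establish tolerance for the other. In young adult Piezo2-Cre × RC::L-hM3Dq mice, it cannot. Males tolerate 1–3 mg/kg and females die. Those females develop labored breathing above about 0.01 mg/kg, and no dose meeting both conditions is established for them.

Now consider the overlap. Advillin-Cre reaches many of the same neurons, but whether it reaches the ones responsible is unsettled. If it does, and the sensitivity is similar, the proposed dose is 2 ÷ 0.01, or about 200 times the level at which female breathing suffers, and could be fatal. Tolerance must therefore be approached from below, in each sex.

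1. Obtain approval for a pilot with breathing monitoring and humane endpoints.
2. Genotype the animals and include a Cre-negative control of each sex, which receives the drug without expressing the receptor.
3. Choose a start well below 0.01 mg/kg, such as 0.001 mg/kg. Volume equals dose times body mass divided by concentration, so a 25 g mouse needs 0.25 mL of 0.1 µg/mL CNO.
4. Record baseline pressure, inject a single animal, watch its breathing, and record again before treating another.
5. Raise the dose in steps only while breathing remains normal.
6. If breathing becomes labored, stop and apply the endpoints. Try limiting receptor expression to neurons supplying the colon, and repeat the pilot in those mice.

Begin the main experiment in each sex only with a dose that has proved both tolerated and effective in that sex.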